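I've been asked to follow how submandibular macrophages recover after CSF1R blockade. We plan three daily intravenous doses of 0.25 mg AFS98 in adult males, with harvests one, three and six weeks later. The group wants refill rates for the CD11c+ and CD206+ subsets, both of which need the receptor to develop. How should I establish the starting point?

A refill rate presumes that something was emptied, and I have one short treatment for two populations. Needing a signal to develop doesn't tell me how quickly a mature cell dies without it. Nor would an overall count, which mostly describes the majority.

The plentiful CD11c+ cells should drop sharply. If the CD206+ minority never left, I could mistake its presence at one week for rapid recovery. Percentages would even make it seem to expand.

So I must allow for unequal depletion without relying on it, since labs variously find CD206+ cells relatively spared or markedly reduced. I'll pilot our regimen in a few treated and isotype mice, harvest shortly after dosing, and count each subset per gland. Sections stained for IBA1 and CD163 should separate real loss from poor extraction. Each subset will get its own measured starting point, and I'll fit a refill rate only where there was a loss.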